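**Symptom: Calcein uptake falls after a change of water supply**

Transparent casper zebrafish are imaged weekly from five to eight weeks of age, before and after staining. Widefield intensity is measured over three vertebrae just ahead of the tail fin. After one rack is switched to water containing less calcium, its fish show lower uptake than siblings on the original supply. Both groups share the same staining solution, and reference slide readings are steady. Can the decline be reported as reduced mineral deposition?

**Assessment:** Yes, provided it survives the routine checks below. Fish of this age can give misleading readings at the lower jaw, where calcein also marks the dead tips of breeding tubercles. Casting off those tips extinguishes their fluorescence within a day, and another 7–14 days pass before they stain again. Jaw measurements must therefore avoid them or section beneath them. Here the regions lie over tail vertebrae, well away from the tubercles of the jaw and male pectoral fins. The existing widefield images will serve.

**Action:** Make sure that the same three vertebrae were outlined, that no pixels are saturated, and that staining and rinsing times matched. For every image, take vertebral mean minus local background and divide by the reference mean. Uptake is the stained value minus that session's prestaining value. Compare the groups over time, allowing for repeated measurements and body length.

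If the difference persists, report reduced vertebral calcein uptake, consistent with slower mineral deposition. Replicate the water change in independent tanks before attributing it to calcium.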